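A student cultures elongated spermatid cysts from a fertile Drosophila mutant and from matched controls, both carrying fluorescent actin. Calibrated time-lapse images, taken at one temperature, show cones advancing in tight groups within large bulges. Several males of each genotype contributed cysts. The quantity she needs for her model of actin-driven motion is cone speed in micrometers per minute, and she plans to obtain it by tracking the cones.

These images arise because labeled actin concentrates in the cones, so each frame records their position at a known time. Distance along the cyst equals pixel displacement multiplied by pixel size. During steady movement, position follows x(t) = x(0) + vt, and the slope v is the speed.

Trouble would begin if that motion were taken as proof of successful individualization. Cones can advance while enclosure or cytoplasm removal fails, even in fertile males, and those outcomes require separate scoring by electron microscopy. Her model needs only the motion itself, which the images record directly. Ordinary tracking is therefore correct.

She should correct for drift, trace each cyst's axis, and mark the cone front in successive frames. Fitting position against time over comparable stretches gives one speed per cyst. Because cysts from one animal are related, she should average within males and then compare genotypes, reporting the difference with a confidence interval. Those values can go straight into the model as cone speeds in culture.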